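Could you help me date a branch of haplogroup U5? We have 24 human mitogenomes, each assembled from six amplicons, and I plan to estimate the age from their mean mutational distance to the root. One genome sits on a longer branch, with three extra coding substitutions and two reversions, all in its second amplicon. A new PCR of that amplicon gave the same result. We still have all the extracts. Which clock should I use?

First, re-amplify the other parts of that genome from its original extract. Your repeat supports the second amplicon alone. Gains and reversions packed into one fragment suggest that two people's DNA was joined, because mtDNA does not recombine. If that fragment truly belongs to your donor, the other five may not, and the donor may fall outside the branch you are dating.

Find a lineage that explains the five discrepancies, then read positions distinguishing it from your branch in at least one other amplicon, preferably all five. Make sure your earlier repeat also came from the extract and covered the entire second amplicon with its overlaps. Otherwise, redo it too.

Assign each fresh sequence on its own. Should the background switch lineage, resequence everything and reassess membership in the branch. Should only the second amplicon switch, replace it completely. Count the changes as private mutations only when both sides reproduce and fit one lineage. Persistent disagreement calls for checking contamination and nuclear copies.

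Screen the batch for a donor and a reciprocal exchange, and then choose your clock.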